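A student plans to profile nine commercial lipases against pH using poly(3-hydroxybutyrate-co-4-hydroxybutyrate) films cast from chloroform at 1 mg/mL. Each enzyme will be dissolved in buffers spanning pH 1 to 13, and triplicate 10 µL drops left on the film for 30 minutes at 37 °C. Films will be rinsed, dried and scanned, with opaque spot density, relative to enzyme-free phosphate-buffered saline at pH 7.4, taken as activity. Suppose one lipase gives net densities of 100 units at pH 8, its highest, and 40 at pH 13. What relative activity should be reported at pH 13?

The arithmetic suggests 40 divided by 100, or 40 percent. That holds only if the blank, phosphate-buffered saline at pH 7.4, represents what each buffer does to the film without enzyme. The assay records opacity from surface erosion, whatever causes it.

Near pH 8 the blank is reasonable, because the polyester barely hydrolyses in half an hour. At pH 13, however, the drop contains roughly 0.1 M hydroxide, about 400,000 times the concentration in the blank. Hydroxide cleaves ester bonds directly, and any evaporation from a 10 µL drop concentrates it further. A film cast from 1 mg/mL solution is thin, and only shallow etching is needed to make it scatter light. Alkali alone could therefore plausibly produce a spot of the size observed. Acid hydrolysis is much slower under these conditions, so pH 1 is a lesser concern.

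The enzyme's condition points the same way. Most lipases, including many described as alkaline, unfold rapidly at pH 13. Retaining 40 percent of peak activity would be exceptional, whereas chemical attack on the polyester is expected. Dried buffer salts could also scatter light, but rinsing should remove them. It cannot undo etching.

No relative activity at pH 13 should be reported from these data, and the likeliest reading is that most or all of the 40 units reflect alkaline hydrolysis, with true activity near zero. The student should spot enzyme-free buffer at every pH on the same film, ideally with heat-inactivated enzyme as an additional control. Relative activity is then 100 times the enzyme-minus-buffer density at pH 13, divided by the enzyme-minus-buffer density at pH 8. If the pH 13 buffer alone gives about 40 units, the entry should read "no detectable enzymatic activity". Similar spots at pH 13 for all nine lipases would support that explanation.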